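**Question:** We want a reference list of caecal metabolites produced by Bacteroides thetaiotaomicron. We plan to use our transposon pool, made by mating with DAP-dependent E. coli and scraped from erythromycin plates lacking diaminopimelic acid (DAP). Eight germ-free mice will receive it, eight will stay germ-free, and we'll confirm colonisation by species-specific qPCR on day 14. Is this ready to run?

**Best answer:** Your preparation involves a second living organism, and nothing afterwards looks for it. When a helper is removed by a single barrier, a few cells may get through, and an empty habitat lets those few become billions.

Here the donor tolerates erythromycin, so everything rests on DAP starvation. Survivors would be scraped into the pool, and their products would lengthen your Bacteroides list. Your qPCR would still be positive and your controls still sterile.

The donor can outlast this selection and appear in the mice, probably through leftover DAP, cross-feeding or loss of its dependence, so add two checks. Before dosing, plate the actual outgrown inoculum in air, where Bacteroides can't grow, with and without DAP. Colonies only with DAP suggest donor, while colonies without it suggest an escapee or another contaminant. If you find donor, add an independent counterselection, then recheck purity and insertion diversity.

Even with clean plates, run shotgun profiling on caecal DNA alongside germ-free samples, extraction blanks and a donor-spiked control. Credit the list to Bacteroides only if it alone is detected, and state the detection limit.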